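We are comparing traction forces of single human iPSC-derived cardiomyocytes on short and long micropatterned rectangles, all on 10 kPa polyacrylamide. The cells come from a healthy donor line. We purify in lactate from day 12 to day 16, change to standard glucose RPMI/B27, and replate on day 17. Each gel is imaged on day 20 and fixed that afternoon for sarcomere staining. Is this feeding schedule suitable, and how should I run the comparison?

Keep your standard glucose medium and run the experiment as planned. Restoring glucose becomes a concern when single cells must be followed for weeks, because they tend to weaken and die sooner between days 20 and 40, especially on stiff gels. That kind of work calls for staying in lactate medium. Your gels are fixed on day 20, so the cells never enter that period.

1. Purify on days 12 to 16 using glucose-free RPMI 1640 supplemented with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate.
2. Change to your usual glucose RPMI/B27 on day 16.
3. On day 17, dissociate and seed sparsely enough to obtain one cell per pattern. Include 5 µM Y-27632 and 5% KnockOut Serum Replacement. Split every differentiation batch between both shapes.
4. After 24 hours, replace this with medium lacking the two additives. Keep feeding times identical for both groups.
5. On day 20, choose isolated cells by criteria set beforehand. Record bead movement at 37 °C with 1 Hz pacing, and verify that each cell follows the stimulus.
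6. Collect the reference images your traction analysis needs, save positions for matching to the stain, and fix the gels.
7. Summarise force with geometric means, since its distribution is roughly lognormal. Compare shapes within each batch, and repeat across independent differentiations.

Allow your normal margin for empty patterns, doublets and cells that fail to pace. You do not need the threefold surplus used to cover weeks of attrition.

State the medium and cell age in your report, because both influence size and force. Findings on media vary among laboratories, so check in your first batch that cells spread well and beat reliably on both shapes. Your result will then describe how shape affects force at day 20 in standard medium.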